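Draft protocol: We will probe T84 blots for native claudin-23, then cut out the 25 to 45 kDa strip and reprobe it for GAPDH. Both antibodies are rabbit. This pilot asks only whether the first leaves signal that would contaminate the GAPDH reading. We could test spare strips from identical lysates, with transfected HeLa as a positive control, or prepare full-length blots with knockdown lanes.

Comments: A narrow window and a transfected control can hide real targets that differ from the standard. Indeed, claudin-23 runs at 32 kDa in transfected HeLa but around 130 kDa in T84, probably as an oligomer. Identifying it takes a whole lane and depletion.

However, an excluded band misleads only if it belongs in the answer. Your question concerns signal within the GAPDH strip. A high band may well exist, but it cannot contribute there, and anything inside the strip interferes whatever its identity. Use the spare strips.

1. Apply the claudin-23 antibody and secondary as usual.
2. Image at your GAPDH exposure settings.
3. Proceed with reprobing if the T84 lanes show only background around 36 kDa.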